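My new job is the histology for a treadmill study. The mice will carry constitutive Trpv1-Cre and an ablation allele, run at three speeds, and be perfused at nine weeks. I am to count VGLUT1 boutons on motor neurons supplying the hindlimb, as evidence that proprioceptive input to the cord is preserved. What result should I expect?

We are treating a driver as the name of one cell type, although it acts wherever its gene has been active. Cells outside the original survey get manipulated too, and their effects are booked to the target. I remember a fly "brain" driver whose activation gives extra sleep followed by less. The apparent rebound probably comes from nerve cord neurons that it also labels.

Our overlooked cells are proprioceptors that express Trpv1 in the embryo. They selectively supply back muscles and contact the median motor column, whereas I would be counting in the lateral column. So I expect roughly normal numbers even if many of them die. We would then declare proprioception intact and attribute any running defect to missing pain input. I can't predict how many will die, or whether running will change.

Since proprioceptors differ molecularly by muscle target, I have to sample by target. Lumbar sections contain both columns, so I'll stain for ChAT and VGLUT1 and score them separately, on cell bodies and proximal dendrites. I'll add thoracic cord, parvalbumin and Runx3 counts in T6-T9 ganglia, and absolute counts of innervated endings in erector spinae, each against littermates.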